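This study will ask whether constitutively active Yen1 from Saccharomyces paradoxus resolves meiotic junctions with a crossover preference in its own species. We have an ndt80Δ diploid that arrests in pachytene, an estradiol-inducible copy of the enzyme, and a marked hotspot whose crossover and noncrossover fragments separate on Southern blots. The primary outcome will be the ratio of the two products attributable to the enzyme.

We will not subtract uninduced values. Continued breakage during arrest supplies noncrossover precursors that Yen1 probably also cuts, so subtraction could create a false crossover bias. Instead, we will let junctions accumulate, stop breaks by Rec104 anchor-away, and induce only after both products plateau. A pilot will establish this timing in S. paradoxus. Runs will qualify only if junctions and products remain level in a depleted, uninduced culture. We will report the crossover increase after induction divided by the noncrossover increase in the same culture, interpreting values near one as unbiased.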